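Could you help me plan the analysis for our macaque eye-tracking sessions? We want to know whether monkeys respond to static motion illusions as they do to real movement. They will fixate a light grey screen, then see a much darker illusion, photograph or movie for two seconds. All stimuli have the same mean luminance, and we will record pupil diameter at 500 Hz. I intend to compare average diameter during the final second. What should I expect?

A quick average of the final second could report simple dilation when the pupil has actually narrowed and is recovering. In people viewing displays like yours, the categories separate about a third to half a second after onset. Pupils keep widening to photographs and movies, but briefly constrict to static illusions. Your window would miss most of that dip, and a two-second mean would blend it with the recovery. In macaques this is a risk to check, and the timing may differ.

1. Run a pilot and plot each category's full trace from onset, separately for each animal.
2. Use the pilot to fix early and late windows before the main sessions. Start from 400 to 650 ms, which is workable in people, and your final second.
3. On every trial, subtract the mean diameter over the last 500 ms of fixation.
4. Fit a straight line within the early window and compare slopes between categories. A negative slope means constriction.
5. Compute the late mean and the whole-presentation mean, and report both beside the slope.
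6. Interleave control patterns matched in luminance, contrast and spatial frequency. Try reordering the illusion's elements so that the apparent motion cancels.

The controls matter because nobody knows what causes the human dip. Seeing motion may contribute, though the evidence is thin, or the pupil may just be reacting to strong contrast or fine detail. If controls give the same dip, attribute it to the images. If they don't, you would still want the dip to track each animal's behavioural reports of motion before calling it perceptual.

If the first second shows nothing distinct and the scores agree, keep your final-second average. If an early effect fades or reverses, report both phases.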